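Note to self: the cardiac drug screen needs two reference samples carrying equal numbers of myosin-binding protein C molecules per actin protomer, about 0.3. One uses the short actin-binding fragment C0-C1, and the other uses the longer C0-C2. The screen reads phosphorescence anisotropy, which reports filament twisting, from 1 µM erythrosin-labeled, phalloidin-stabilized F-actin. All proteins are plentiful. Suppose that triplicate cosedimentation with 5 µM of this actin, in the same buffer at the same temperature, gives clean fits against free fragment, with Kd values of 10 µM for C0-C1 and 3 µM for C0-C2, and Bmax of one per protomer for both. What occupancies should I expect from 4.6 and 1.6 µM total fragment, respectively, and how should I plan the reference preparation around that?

I need free concentrations first, because binding removes some fragment. At 0.3 occupancy, 1 µM actin holds 0.3 µM. That leaves 4.3 µM C0-C1, and 4.3 divided by 14.3 is 0.30. It leaves 1.3 µM C0-C2, and 1.3 divided by 4.3 is also 0.30. The totals are right if the curves transfer from 5 µM actin to 1 µM.

What could prevent that? The dye, phalloidin, buffer and temperature could all alter affinity, but they were the same in the binding assay, so I can drop them. The longer fragment might cover more protomers, but both saturate at one per protomer. The fragments might restrict twisting differently, but I am matching molecule numbers, so unequal anisotropy would be a legitimate result. It also means anisotropy cannot tell me whether I have matched them.

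That leaves actin concentration itself. For independent sites, Kd does not depend on it. However, I know that these N-terminal fragments have several actin-contacting surfaces, and that C0-C2 in particular can bundle filaments. If some molecules are held between two filaments, the fitted affinity includes a contribution that could weaken on fivefold dilution. Clean fits make strong cooperativity less likely, but curves at a single actin concentration cannot exclude this, and high-speed pelleting collects bundles and single filaments alike.

Would it matter? If the effective Kd of C0-C2 doubled, its occupancy would fall to about 0.19, while C0-C1 might barely move. That is only a risk, but the mismatch would be carried through the whole screen unseen. Since protein is plentiful, I can pellet five times the volume and recover as much actin as before, so measuring under the real conditions costs little.

I expect about 0.30 for both, with reasonable confidence, though somewhat less for C0-C2. I will make trial mixtures at 1 µM actin with 4.6 and 1.6 µM fragment and measure their pellet ratios by cosedimentation, subtracting fragment that pellets alone. If both are near 0.3, those are my recipes; otherwise I will adjust the totals at that actin concentration before making the batches.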